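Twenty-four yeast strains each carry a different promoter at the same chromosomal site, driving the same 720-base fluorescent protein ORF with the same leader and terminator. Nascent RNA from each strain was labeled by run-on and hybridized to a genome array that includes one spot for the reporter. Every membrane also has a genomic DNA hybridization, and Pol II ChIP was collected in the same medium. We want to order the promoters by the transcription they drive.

Divide the reporter's run-on signal by its genomic DNA signal on the same membrane, and then put the membranes on a common scale using the native genes. The way the signal arises shows why this is enough.

For strain i, write the run-on signal as S(i) = a(i) × p(i) × b × r(i). Here a is overall labeling and exposure, p is the spot's hybridization efficiency, r is the transcription rate, and b depends on ORF length and probe position. Genomic DNA division removes p, and scaling between membranes removes a. What remains is N(i) = b × r(i), up to a shared constant.

When ORFs of different lengths are compared, b varies and tends to favor short ones. It must then be estimated from the gap between run-on and ChIP length curves within each probe design. These promoters, however, all drive one ORF read by one probe. Therefore N(i)/N(j) = r(i)/r(j), and there is no length effect to remove.

Average any replicates and order the promoters by N, under the usual assumption of equal elongation speed.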